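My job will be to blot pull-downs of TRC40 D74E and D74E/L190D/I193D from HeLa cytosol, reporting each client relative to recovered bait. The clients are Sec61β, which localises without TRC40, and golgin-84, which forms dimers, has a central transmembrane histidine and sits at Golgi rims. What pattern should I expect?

Unequal bait recovery is the obvious concern, but reporting ratios takes care of that.

What gives me pause is relying on two substitutions to erase a function. A site can be damaged while the activity carries on, which then looks unrelated to it. GDF15 with its cleavage site mutated still yields mature-sized protein in Caco-2 cells, possibly through cutting nearby.

If I assume an inert groove, I'll predict two missing bands and misread any survivor as binding elsewhere.

In fact, these aspartates change which clients TRC40 keeps. Sec61β should drop strongly, since having a backup pathway says little about how it binds. Golgin-84 should hold steady or rise, as golgins with that central histidine do, possibly because the negative patch accommodates them. I'll add D74E/L190K/I193K to the same detergent-free pull-downs before calling anything groove-independent. I expect golgin-84 to fall with the lysines, which would support charge-sensitive binding in the groove.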